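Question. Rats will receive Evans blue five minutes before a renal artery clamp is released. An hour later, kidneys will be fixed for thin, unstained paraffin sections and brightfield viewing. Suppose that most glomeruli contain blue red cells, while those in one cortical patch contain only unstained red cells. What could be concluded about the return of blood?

Model answer. This inference rests on missing colour, which is unsafe wherever preparation can hide a label. Dye that has leaked into tubules can go unseen in these sections, possibly through thinness or extraction, which is why leaked albumin is mapped with an antibody.

Here, though, the objects being read are red cells inside vessels, which remain visibly blue under these conditions, as the other glomeruli would show. The ordinary reading therefore holds. Blue cells arrived during reperfusion, and unstained cells were already present. Blood returned to most glomeruli, while the patch suggests failed reflow, with nothing implied about the integrity of its barrier.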